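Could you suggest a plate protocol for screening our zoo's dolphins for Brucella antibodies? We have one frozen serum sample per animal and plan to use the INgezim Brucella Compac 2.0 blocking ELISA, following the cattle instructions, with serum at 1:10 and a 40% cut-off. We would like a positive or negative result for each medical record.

Change the final dilution to 1:20, using 5 µL serum and 95 µL diluent. With this kit, about one in fifteen zoo dolphins considered brucellosis-free tests positive at 1:10, and one in four at 1:5. At 1:20 those reactions vanish while culture-positive striped dolphins still react. Stop there, since 1:40 can miss an infection.

Read optical density (OD) at 450 nm and calculate percent inhibition as 100 × [1 − (sample OD / negative control OD)]. I wouldn't bet on catching every infected animal, so call the setting provisional and screen at 1:20, keeping 40%.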